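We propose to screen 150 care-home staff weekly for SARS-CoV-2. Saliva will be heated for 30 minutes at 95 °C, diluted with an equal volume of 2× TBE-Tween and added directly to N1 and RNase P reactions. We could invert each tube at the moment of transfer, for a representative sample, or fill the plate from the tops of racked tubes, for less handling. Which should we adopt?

Reviewer's comment: The options differ in how much accompanying material reaches a sensitive enzyme. Such material can suppress a reaction, so taking more of everything may yield less. In rapid Nanopore sequencing, for example, adding extra DNA extract reportedly can worsen the library, possibly because a preservative in the elution buffer comes with it.

In your tubes the unwanted passenger is probably salivary debris, and inversion would lift it into the tip. The error would be towards late Ct values, with infected staff cleared for work.

I favour the second option, with a timed wait. Mix once on adding buffer, leave the tubes upright at room temperature for at least five minutes, and transfer 5 µL of upper liquid to 15 µL of master mix. Let any disturbed tube settle again.

Reports from other laboratories are mixed, so budget for a pilot. Spike a few dozen individual negative salivas with inactivated virus before heating, and compare detection under both options. Expect some misses even with settling. RNase P can amplify normally in these, so swab anyone who tests negative but seems infected.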